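Dear student,

A laboratory stock brings its own peculiarities to an experiment, and we easily mistake them for results.

Dengue drugs are often tested in mice lacking receptors for interferon, an antiviral signal. A drug that acts on host cells can fail in them yet work in normal cells, possibly because it needs that signal.

Likewise, E. coli K-12 seems an empty host for attaching foreign sugar chains to proteins, since it makes no O-antigen surface chain itself. Yet its leftover genes for that chain can leave most of the protein bare. Both disappointments invite us to blame what we added and overlook what received it.

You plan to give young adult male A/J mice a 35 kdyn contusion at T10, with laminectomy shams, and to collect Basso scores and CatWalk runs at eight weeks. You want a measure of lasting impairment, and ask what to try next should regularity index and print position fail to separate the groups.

You would be tempted to blame the impact, as others blame the drug, but consider the recipient. A/J shams already score about 50% for regularity and place their paws abnormally, which probably conceals the injury. You could call impaired mice recovered. Hitting harder won't help, since after 60 kdyn they generally don't regain the plantar stepping that CatWalk requires.

Unlike the bacterium, your mouse needs no alteration, because its deficit shows in paw support. Take girdle support, the share of time on the two forepaws or two hindpaws alone, as primary, and four-paw support as secondary. Specify them now. Average three or more uninterrupted crossings, compare with concurrent A/J shams using two-sided tests, and check the result against both walking speed and Basso scores.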